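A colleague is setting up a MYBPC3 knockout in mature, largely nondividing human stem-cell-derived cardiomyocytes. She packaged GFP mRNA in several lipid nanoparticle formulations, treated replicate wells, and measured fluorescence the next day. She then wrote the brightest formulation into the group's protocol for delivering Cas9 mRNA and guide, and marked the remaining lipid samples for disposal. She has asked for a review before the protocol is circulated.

The most useful change is to keep those samples. Her screen confirms that RNA gets into the cells and can reveal toxicity, but it does not identify the best formulation for editing. That job requires a long transcript and a small guide to work together, and success with one short reporter may not carry over. Cargo effects can overturn even a severalfold brightness advantage. No saturation adjustment would predict this, because saturation preserves rank.

The evidence comes from limited work in neurons, and whether her cardiomyocytes will show a reversal is unknown. She can find out as follows.

1. Retain the dimmer candidates and restock only in small quantities. Cover different compositions, such as MC3 with and without a cationic cholesterol derivative.
2. Prepare each with Cas9 mRNA and an identical chemically modified MYBPC3 guide at a 1:1 mass ratio.
3. Borrow the neuronal starting dose of 125 ng total RNA for 20,000 cells in 100 µL, and include a lower one to uncover differences masked at the plateau. Use at least three wells for each formulation and dose.
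4. Assess viability and sequence the target at roughly two weeks. Indels can build slowly in nondividing cells, so an early sample may understate editing.
5. Divide each candidate's mean indel fraction by that of her original choice, matching dose and harvest day. A ratio above one favors the alternative, provided the cells stay healthy.
6. Repeat with fresh particles and a separate differentiation before buying in quantity. If the advantage is no larger than batch variation, select on toxicity and cost.

The protocol should also require retesting whenever the payload changes. For added siRNA, that means comparison with both nontargeting siRNA and the editing RNAs alone at equal total RNA. Her original choice may hold up, but it should be labeled provisional until the sequences are back.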